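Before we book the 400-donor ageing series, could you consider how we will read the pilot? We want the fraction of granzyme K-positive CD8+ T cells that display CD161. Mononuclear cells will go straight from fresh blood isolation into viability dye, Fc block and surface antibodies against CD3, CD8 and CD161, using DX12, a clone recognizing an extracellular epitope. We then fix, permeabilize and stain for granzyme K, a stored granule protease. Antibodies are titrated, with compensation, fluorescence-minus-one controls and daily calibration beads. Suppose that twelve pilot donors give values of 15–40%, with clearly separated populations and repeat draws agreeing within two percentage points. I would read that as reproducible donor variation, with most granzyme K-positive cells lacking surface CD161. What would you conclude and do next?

I need to decide whether the CD161-negative majority could be made by the procedure. Fixation can damage epitopes, but DX12 binds its extracellular target on live cells before any fixative arrives. That order also means the signal represents surface protein, which is what the question asks about. Culture or stimulation could alter CD161 display, but these cells go straight from fresh isolation into the stain.

Could the denominator be wrong? Granzyme K is stored in granules, so detecting it needs neither stimulation nor a secretion block, and permeabilization gives the antibody access. Natural killer cells can carry both markers, but the CD3 gate excludes them. Dead cells and Fc binding are dealt with. Spillover or an arbitrary boundary could distort a dim population, yet the titration, compensation, fluorescence-minus-one controls and clear separation leave little room for an error large enough to reverse the majority.

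Next I wonder whether the spread is just noise. Donors span twenty-five percentage points, while repeat draws agree within two. Those repeats include fresh collection and processing, so handling variation is a poor explanation, and daily beads address instrument drift.

Biologically, I know that mucosal-associated invariant T cells are typically rich in both CD161 and granzyme K, vary between people and tend to decline with age. They may well account for much of the double-positive fraction. That would help explain the measurement without invalidating it, because the proposed reading makes no claim about lineage. Many conventional memory CD8 cells contain granzyme K without CD161, so values of 15–40% are entirely plausible. Twelve donors cannot establish an age trend, but that is the job of the larger series.

None of these objections survives as a reason to change the design. I am confident that the pilot shows reproducible donor variation, with 60–85% of granzyme K-positive CD8+ T cells lacking detectable surface CD161 in these donors. I would book the 400-donor series and run the protocol as it stands.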